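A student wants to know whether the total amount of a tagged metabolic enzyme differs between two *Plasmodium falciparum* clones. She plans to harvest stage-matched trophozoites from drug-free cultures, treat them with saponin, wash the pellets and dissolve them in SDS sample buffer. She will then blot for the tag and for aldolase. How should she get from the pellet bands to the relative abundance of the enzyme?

Begin with what reaches the gel. Within the linear range of detection, a band is proportional to N × A × R, where N is the number of parasites loaded, A is the amount of the protein per parasite, and R is the fraction retained during extraction.

R becomes troublesome when parasites are pretreated with the PfATP4 inhibitor KAE609, which lets saponin release their cytosol. At 100 nM, aldolase can disappear while part of another cytosolic enzyme remains. Anyone assigning compartments that way should compare 0, 100 nM and 1 µM for 2 h and rely on the highest dose.

These cultures receive no drug, and the question concerns total protein. Brief saponin treatment opens the red cell and vacuolar membranes while leaving the parasite's cytosol inside. R is therefore close to one for both proteins. Dividing the tag signal by the aldolase signal cancels N and leaves a quantity proportional to enzyme per unit of aldolase. The standard procedure follows directly.

1. Collect equal numbers of infected cells from each clone, so that the loads are similar.
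2. Resuspend them briefly in cold 0.05% saponin in PBS until the red cells lyse, keeping the time the same for both clones.
3. Spin down the parasites and wash with cold PBS containing protease inhibitors until the supernatant is no longer red.
4. Dissolve each whole pellet in the same volume of SDS sample buffer, so that every parasite compartment contributes.
5. Run equal volumes, including a few dilutions to establish the linear range.
6. Transfer, stain for total protein, and probe for the tag and aldolase. Use the stain to confirm that aldolase tracks loading in both clones.
7. Calculate relative abundance as (tag/aldolase in clone 2) ÷ (tag/aldolase in clone 1), and repeat with independent cultures.

She should go ahead with her ordinary saponin harvest and report that ratio.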